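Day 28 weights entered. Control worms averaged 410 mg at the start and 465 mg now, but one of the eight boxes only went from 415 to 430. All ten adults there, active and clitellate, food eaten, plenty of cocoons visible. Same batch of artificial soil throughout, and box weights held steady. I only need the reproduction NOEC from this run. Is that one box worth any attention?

No, that box is fine, so keep it in. Its worms gained about 4% against an average of 13%, which is ordinary variation between boxes, and gut contents and surface moisture alone can account for a difference of that size. Full survival, eaten food and plenty of cocoons all point to healthy, breeding animals.

Control weight gain isn't a validity criterion in OECD 222. What matters is adult mortality of no more than 10%, which this box has met, at least 30 juveniles in every control box, and a coefficient of variation for control reproduction of no more than 30%.

Carry on as usual. With the adults out, make sure all the soil and cocoons are back in their boxes, give the single final feed of about 5 g, and keep topping up water by weight until day 56. Remember to reset the target box weights now that the adults are gone. Then count the juveniles and use all eight controls for the NOEC.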